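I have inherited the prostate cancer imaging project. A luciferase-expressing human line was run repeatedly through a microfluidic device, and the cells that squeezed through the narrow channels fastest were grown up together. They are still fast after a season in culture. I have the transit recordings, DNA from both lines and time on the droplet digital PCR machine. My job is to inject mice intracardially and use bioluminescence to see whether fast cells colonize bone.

Above all, I need the selected cells' share of what goes into the syringe and their share of each bone lesion. Light only reports luciferase, which any parental-like cells left in the pool also make. They could generate virtually the whole signal, even though the culture still tests fast.

That means finding a marker before booking mice. I will isolate some clones, measure their speed and compare their copy-number profiles with the parent's, since profiling the pool would average its members. If fast clones share a private rearrangement, I can count it by droplet PCR against a human-specific reference, calibrating with known cell mixtures because copies per cell may differ. Otherwise, I will consider barcoding characterized clones.

I will freeze a pellet on injection day, collect lesions individually and check a second marker in case the first gets lost. If mostly parental-like cells come back, I cannot credit the signal to fast cells. Whether fast cells could colonize bone without competitors would take a separate injection of purified, retested cells.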